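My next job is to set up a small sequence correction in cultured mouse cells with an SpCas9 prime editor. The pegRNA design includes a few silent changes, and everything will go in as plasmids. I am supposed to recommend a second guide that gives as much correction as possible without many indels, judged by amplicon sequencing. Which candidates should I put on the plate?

My habit is to list NGG sites, but that could miss a useful edit-matching PE3b guide. One with an NAG PAM modestly beats having no nicking guide, with barely any indels, at one or more sites in a mouse cell line. So I'll search my edited sequence for both PAMs.

To learn what works at my target, I'll run NAG, best NGG and non-targeting guides in triplicate, with editor, pegRNA and total guide fixed and untreated cells as background. I'll recommend whichever corrects most with acceptable indels, even if that means no second guide.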